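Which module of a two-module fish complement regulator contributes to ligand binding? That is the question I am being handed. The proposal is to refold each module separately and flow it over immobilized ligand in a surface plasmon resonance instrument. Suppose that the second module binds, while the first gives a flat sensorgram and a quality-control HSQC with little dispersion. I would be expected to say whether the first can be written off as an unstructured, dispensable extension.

Neither reading would justify writing it off. Isolated TGM-D1 shows no binding by SPR or calorimetry, even without detergent, yet joined D1-D2 binds TβRI over ten times as tightly as D2 alone. Refolded TGM-D1 also looks like random coil by HSQC, but displays many dispersed peaks at 20 μM in 10 mM CHAPS. My fish module may behave differently, so I'll use that case as a starting point and check each claim.

For structure, I'll dilute the labeled module to about 20 μM, step CHAPS to 10 mM, and record again. Continued clustering would send me to disulfides, refolding and boundaries.

For function, I'll compare the joined modules with the second alone on the same chip. Tighter binding would show a contribution, though not necessarily direct contact. I'll also add 1.2 equivalents of unlabeled first module to the ¹⁵N-labeled ligand domain without detergent, watching intensities and shifts beside a nonbinding control. Lost peaks could still mean nonspecific sticking.

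The first module stays in the project while I run these experiments.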